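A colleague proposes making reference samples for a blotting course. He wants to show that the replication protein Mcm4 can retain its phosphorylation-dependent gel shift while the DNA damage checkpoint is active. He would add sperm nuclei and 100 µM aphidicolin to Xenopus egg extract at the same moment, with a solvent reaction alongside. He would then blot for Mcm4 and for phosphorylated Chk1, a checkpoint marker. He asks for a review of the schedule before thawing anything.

Most people would put the drug in with the sperm and compare it with solvent, and that is the right approach here.

Timing becomes a concern with etoposide, which traps topoisomerase II on DNA. In Xenopus egg extract, 300 µM etoposide present from the outset stunts nuclei, weakens the Mcm4 shift and reduces chromatin binding of Cdc7, the kinase responsible for that shift. Checkpoint inhibition does not recover the Cdc7. Laboratories differ in what they see, which is why etoposide users should compare immediate and 30-minute addition in their own extract.

His drug, however, is aphidicolin. It inhibits replicative DNA polymerases and does not trap topoisomerase II. In this extract it activates the checkpoint without visibly diminishing the Mcm4 shift, so no delay is needed to preserve the band he wants to show.

He should proceed as follows:

1. Thaw the extract, supplement it as usual and divide it between two tubes, so that both samples come from one mixture.
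2. Add sperm to 10 ng DNA/µl. Immediately give one tube 100 µM aphidicolin and the other an equal volume of solvent.
3. Incubate at 23 °C and sample both tubes at the same times, since Mcm4 phosphorylation changes as the reaction progresses.
4. Isolate chromatin for Mcm4 and nuclei for Chk1, using cold buffers with phosphatase inhibitors to protect the modifications.
5. Load equivalent amounts side by side, and run the Mcm4 gel far enough to resolve the slower form.
6. Read increased Chk1 phosphorylation as checkpoint activation, and compare the shifted Mcm4 between treated and solvent lanes.

The schedule is approved as written. He should add aphidicolin with the sperm and prepare the course samples.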